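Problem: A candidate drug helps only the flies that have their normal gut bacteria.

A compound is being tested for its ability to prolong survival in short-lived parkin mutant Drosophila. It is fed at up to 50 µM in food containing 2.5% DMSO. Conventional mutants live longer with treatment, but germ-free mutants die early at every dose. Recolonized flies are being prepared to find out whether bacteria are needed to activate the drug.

Likely cause: The vehicle may be killing the germ-free flies. DMSO at 2.5% can do this within days even when conventional flies tolerate it, masking any benefit of the drug. Repeating the same recipe with a solvent-free control could identify the problem, but the dose-response curve would still be unusable.

Remedy:

1. Redesign the experiment around no more than 0.25% DMSO. This change matters most.

2. Remake the stocks using stock concentration = final dose ÷ solvent volume fraction. At 0.25%, a 50 µM dose takes a 20 mM stock, added at 250 µL per 100 mL of food.

3. Inspect the top stock for undissolved material before sterile filtration. If it will not dissolve, drop the highest dose, mix the compound straight into food, or validate a different vehicle. Any increase in DMSO must first pass a test in germ-free mutants.

4. Try the vehicle beside solvent-free food in germ-free mutants, using the assay diet and ideally the whole assay period. Keep separate counts for males and females, as either sex can be about twice as sensitive to a test chemical.

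5. Put every dose and microbial condition on the same reduced level, and repeat the conventional arm.

6. Give each condition both vehicle and solvent-free vials. This includes recolonized mutants, because adding bacteria back can leave flies as sensitive or more so.

Confirming the fix: The two control curves should run together within every condition. If they separate, cut the solvent further and repeat. When they agree, measure the drug's benefit against each condition's own vehicle, and only then ask whether the benefit depends on bacteria.

Limits: This sensitivity is known from one fly strain, and its mechanism and threshold are unsettled. Your mutants and diet may behave differently, so let the pilot decide whether 0.25% is low enough.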